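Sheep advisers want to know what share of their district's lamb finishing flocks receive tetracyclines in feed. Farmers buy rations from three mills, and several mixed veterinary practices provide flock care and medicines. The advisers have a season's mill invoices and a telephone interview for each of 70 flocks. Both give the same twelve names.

Obtain every practice's prescriptions and sales, and trace each prescription to a mill purchase, a veterinary purchase or neither. The reason follows from how the records arise.

Suppose M flocks buy through mills and V buy only from veterinarians. Invoices record M. If farmers overlook veterinary premixes when questioned, interviews also return M. The sources then agree however large V is, even if it equals M and half the buyers are missing.

The required share is (M + V) ÷ 70, so 12 ÷ 70 is a lower bound until veterinary records supply V.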